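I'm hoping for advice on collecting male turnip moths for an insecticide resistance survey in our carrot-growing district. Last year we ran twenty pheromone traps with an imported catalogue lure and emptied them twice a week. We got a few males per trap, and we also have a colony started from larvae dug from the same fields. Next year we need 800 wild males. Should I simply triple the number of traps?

Check the bait first. Turnip moth pheromone blends vary geographically, and extra traps are an expensive way to compensate for a mismatch. Spruce beetle illustrates the stakes: in New Brunswick, a blend reflecting local production (MCOL, seudenol and spruce terpenes, without the classic frontalin) catches several times as many as the regional standard. Your own gain could be small, so measure it.

Have the pheromone of your colony's females analysed, and make lures with those components and ratios. Include versions omitting any catalogue ingredient they barely produce, however familiar it is.

Compare these with the imported lure in about ten randomized complete blocks, using identical dispensers and well-separated moth traps. Confirm species, record bycatch, and total the males per trap. If one sample goes missing, exclude that date across its block.

Fit a Poisson mixed model, count ~ lure + (1 | block), inspect it for overdispersion, test lure by likelihood ratio, and run Tukey-adjusted contrasts. Then divide 800 by the winner's seasonal catch per trap to size your order.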